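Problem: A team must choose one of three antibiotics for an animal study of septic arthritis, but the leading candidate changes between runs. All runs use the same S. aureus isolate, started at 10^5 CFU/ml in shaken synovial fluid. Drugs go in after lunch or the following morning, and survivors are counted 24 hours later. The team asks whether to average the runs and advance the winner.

Repeat the ranking at two defined aggregate sizes before choosing. Dose one arm when most cells lie in 5–30 µm aggregates with nothing visible, near 6 hours, and the other when clumps can be seen, by roughly 9 hours. These times do not hold in every lab, so confirm them microscopically first. Afternoon and next-morning dosing probably tested different sizes, and averaging could hide a real difference in efficacy. Infected joints can contain either form. Favour a candidate that works against both, and report separate rankings if they disagree.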